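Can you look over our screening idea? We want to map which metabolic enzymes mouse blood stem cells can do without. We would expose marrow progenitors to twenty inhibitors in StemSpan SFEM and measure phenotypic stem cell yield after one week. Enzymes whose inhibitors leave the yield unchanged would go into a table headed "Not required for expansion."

Retest the inactive compounds in polyvinyl alcohol (PVA) medium before filling that table. SFEM completely hides the roughly twofold loss of mouse stem cells that APEX1 redox inhibitors cause in PVA, and higher doses don't expose it. Your enzymes are untested in this respect, so keep the check small. Run each inactive compound and vehicle in both media with the same donors' cells, then compare drug-to-vehicle ratios of absolute stem cell numbers. Follow up compounds that lower yield in PVA at minimally toxic doses, and list the rest as having no detectable effect in either medium.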